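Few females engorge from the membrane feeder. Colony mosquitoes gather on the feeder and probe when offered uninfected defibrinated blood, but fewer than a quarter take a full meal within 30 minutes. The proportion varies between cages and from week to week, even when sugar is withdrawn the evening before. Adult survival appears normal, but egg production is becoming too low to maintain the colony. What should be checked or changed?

Check blood temperature first, since they are attracted but give up after probing. Aim for 36 to 37°C at the membrane surface on every feeder throughout the feed.

Next, try thinner Parafilm, stretched until nearly translucent, or collagen or sausage casing. Use well-mixed blood under a week old and add ATP to 1 mM just before feeding, as it stimulates engorgement. Split one cohort into cups to compare membranes with and without ATP.

Offer blood to females aged 5 to 7 days for an undisturbed hour, in darkness for night biters, and remove water about four hours beforehand.

If feeding stays poor, change the blood lot or donor species. Meanwhile, feed two or three times weekly to rebuild numbers, keeping an approved live host as the fallback.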